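Whatever you fix wrongly in a model, the fit will try to repay through the parts left free. In some molecular energy models, setting single-atom energies from the training average distorts the fitted interactions. Ordinary tests look good, but unexplored barriers can become energy drops, probably because no deep binding well was learned.

Likewise, a genetic model permitting just one population expansion follows the stronger signature when the DNA holds two. It can pass its fit test while giving very different dates for places with one history. Neither model's apparent success vindicates its assumption.

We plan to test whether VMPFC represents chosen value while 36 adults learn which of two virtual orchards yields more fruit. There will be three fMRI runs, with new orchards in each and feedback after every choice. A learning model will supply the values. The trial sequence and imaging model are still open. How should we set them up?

Modelling value alone would impose one explanation, like the single expansion, and fix an untested term, like the atomic energies. That term is confidence. It grows alongside chosen value and is tracked by VMPFC, so omitting it can inflate the value coefficient and support a false claim.

1. After each choice, before feedback, collect the probability that the better orchard was chosen, from 50% to 100%.
2. Z-score confidence and chosen value within participant and run.
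3. Let both modulate one cue regressor, with serial orthogonalisation disabled.
4. Compare their coefficients in an independent VMPFC mask, claiming value coding beyond confidence only if value survives.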